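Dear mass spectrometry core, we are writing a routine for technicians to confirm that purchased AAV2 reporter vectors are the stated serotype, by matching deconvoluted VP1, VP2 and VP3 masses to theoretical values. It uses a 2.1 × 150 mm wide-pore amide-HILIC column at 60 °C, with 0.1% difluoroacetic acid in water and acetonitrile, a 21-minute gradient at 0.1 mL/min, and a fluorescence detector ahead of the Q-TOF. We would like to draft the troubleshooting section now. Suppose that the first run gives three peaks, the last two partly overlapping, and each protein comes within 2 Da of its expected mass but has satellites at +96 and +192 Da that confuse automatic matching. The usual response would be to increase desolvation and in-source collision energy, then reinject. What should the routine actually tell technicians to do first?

The spacing is the best clue. Difluoroacetic acid (DFA) has a mass of 96.03 Da, so +96 and +192 fit one and two molecules of your additive clinging to each protein. Before endorsing a harsher source, though, I would ask whether they could be something that extra energy will not cure.

Sulfate or phosphate from the vendor's formulation is a candidate, since HILIC does not desalt the way the more familiar reversed-phase methods do. But those normally add 98 and 196 Da, and spacings within one spectrum should be more accurate than your absolute masses. Phosphorylation plus oxidation does total 96 Da, but it should bring companions at +80 and +16, and is unlikely to occur twice on all three proteins. The fluorescence detector could photo-oxidize protein passing slowly through its cell at 0.1 mL/min, but that would give a ladder in steps of 16 Da. Nothing you describe calls for buffer exchange or bypassing the detector.

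Could the overlapping peaks be producing deconvolution artifacts? The resolved first peak has the same satellites, so overlap does not explain them. A wrong or mixed serotype is also a poor fit, because all three parent masses match AAV2, and sequence differences would hardly come in exact multiples of the additive's mass.

That leaves whether these proteins will tolerate the remedy. Intact protein source settings are often tuned on disulfide-bonded antibodies, and unfolded capsid proteins may fragment at lower energies. That argues for modest increases, but a noncovalently bound volatile acid should generally leave before the backbone breaks. Switching to formic acid would jeopardize an already marginal separation, and widening the matching tolerance would weaken the identity test.

I am confident that these are DFA adducts and that the usual response is right. The routine should say: "Satellites at +96 and +192 Da are consistent with DFA adducts. Increase desolvation, raise the in-source collision energy in small steps, and reinject. Keep the lowest settings that give unambiguous automatic matching without fragmentation or loss of VP1 and VP2 signal."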